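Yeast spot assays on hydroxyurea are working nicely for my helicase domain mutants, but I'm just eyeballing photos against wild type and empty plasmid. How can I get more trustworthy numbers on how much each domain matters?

I'd switch to colony counts for the numbers and keep the spots for illustration. Grow at least three independent transformants per construct to mid-log phase in selective medium, then plate about 200 cells on selective plates containing 0, 50, 100 and 150 mM HU, adjusting around the doses where your spots separate. Plate tenfold and hundredfold more cells too for sensitive strains. Use fresh plates, adding HU once the agar has cooled to about 55°C, and count on a fixed day, usually day three to five.

Divide each strain's plating efficiency on HU by its untreated value. At a discriminating dose, scale log survival so that empty plasmid is 0 and wild type is 1. Repeat on three days, and report confidence intervals, comparing log survival by ANOVA with day as a block and Dunnett's test against wild type.

If HU mostly makes colonies smaller, or you have many mutants, plate reader growth curves are better. Start at an OD600 of 0.05, read every 15 minutes for 24 to 48 hours across an HU series, and fit an IC50 from area under the curve relative to untreated. Fill the outer wells with medium to limit evaporation effects.

Before ranking domains, check protein levels by western, since an unstable mutant can make its domain look essential. Even at normal levels, a mutated domain can sometimes do more harm than a missing one. If a point mutant in an accessory binding domain looks severe, compare its rescue and chromatin association with a deletion of that domain, provided the deletion preserves folding, nuclear import and helicase activity.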